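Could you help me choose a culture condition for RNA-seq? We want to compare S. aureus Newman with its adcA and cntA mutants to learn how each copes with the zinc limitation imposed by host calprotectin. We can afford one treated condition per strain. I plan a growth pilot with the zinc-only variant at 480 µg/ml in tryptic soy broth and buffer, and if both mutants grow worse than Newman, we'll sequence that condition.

Run the pilot with wild-type calprotectin instead. Under your conditions, Newman's adcA mutant has a growth defect with the zinc-only variant but none detectable with the native protein and its two zinc-binding sites. You could spend the budget profiling an impairment that native calprotectin doesn't produce in that assay.

Grow all three strains through a wild-type dose series, normalize each to its untreated density, and choose the sequencing condition from those curves, without requiring an adcA defect. Any later variant samples represent another metal environment and need their own analysis. Spend your one treatment on wild-type protein.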